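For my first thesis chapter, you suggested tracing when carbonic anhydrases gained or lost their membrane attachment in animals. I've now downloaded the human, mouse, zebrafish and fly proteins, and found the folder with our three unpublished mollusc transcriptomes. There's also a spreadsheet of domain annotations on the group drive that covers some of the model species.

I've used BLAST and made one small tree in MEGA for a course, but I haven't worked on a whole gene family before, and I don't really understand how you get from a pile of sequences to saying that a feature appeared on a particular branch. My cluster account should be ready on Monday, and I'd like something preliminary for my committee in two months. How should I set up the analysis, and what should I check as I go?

Build a tree of the family, label each protein by its attachment, and then infer the ancestors' states. For example, an anchored clade nested among secreted relatives suggests a gain on the branch leading to it.

Spend the first two weeks assembling the alpha carbonic anhydrases. Translate the mollusc transcriptomes with TransDecoder, check completeness with BUSCO, and search every species with hmmsearch and Pfam PF00194. Add a sponge, a cnidarian, an annelid and amphioxus to help place early changes. Keep one protein per gene, noting isoforms with different ends.

Next, annotate everything yourself in one run with SignalP 6, DeepTMHMM and NetGPI, since attachment can be by helix or GPI anchor. Use the spreadsheet only as a cross-check, because differences in methods can look like gains and losses. If it came from the InterProScan website around 2013, helix predictions may have been omitted for sequences identical to UniProt entries, so treat blanks as unknown until your own run. Human CA2 should come out cytosolic, CA6 secreted, CA4 GPI-anchored, and CA9, CA12 and CA14 transmembrane. Score proteins with incomplete ends as unknown, since truncation mimics loss, and inspect helices at the very C terminus, which may be GPI signals.

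In weeks four and five, align just the catalytic domains with MAFFT L-INS-i and run IQ-TREE with -m MFP -B 1000. Try human and mouse first to learn the steps, which you can start online before Monday. Root the full tree with bacterial alpha carbonic anhydrases, and compare it with the species tree to identify duplications. Treat ultrafast bootstrap values below 95 cautiously.

In week six, reconstruct the states on that gene tree, using parsimony in Mesquite as an easy start, then likelihood with ace in the R package ape. Trust changes that survive both methods and alternative rootings, and remember that a gene missing from a transcriptome may simply be unexpressed.

That leaves two weeks spare. One tree coloured by attachment in iTOL, with two or three candidate transitions, is plenty for your committee. Bring me the annotation table before you build the full tree.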